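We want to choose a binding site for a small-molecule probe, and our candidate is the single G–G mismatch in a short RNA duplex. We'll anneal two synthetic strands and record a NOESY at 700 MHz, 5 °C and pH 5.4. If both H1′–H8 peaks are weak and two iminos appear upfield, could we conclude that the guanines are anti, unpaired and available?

You would be inferring a fixed shape from the lack of a strong signal, where the partners can reverse roles. Interconversion can widen a line until little of it stands above the baseline, however close the atoms are.

Mismatched guanines often alternate in the syn position, which hides the intense syn NOE. You could therefore design a probe against edges that are already occupied. Upfield shifts don't establish vacancy either, since carbonyl-bonded iminos resonate there too.

Your supposed spectrum fits a Hoogsteen pair in syn–anti/anti–syn exchange, with one imino bonded and the other exposed. Assume that provisionally, and test it before designing anything. Put N1-methylguanosine at one mismatch position and measure the C8 shifts, expecting the trapped syn base about 4 ppm downfield of anti values. Then confirm that you caught an existing state: the syn imino should be lost, and the remaining iminos should scarcely shift.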